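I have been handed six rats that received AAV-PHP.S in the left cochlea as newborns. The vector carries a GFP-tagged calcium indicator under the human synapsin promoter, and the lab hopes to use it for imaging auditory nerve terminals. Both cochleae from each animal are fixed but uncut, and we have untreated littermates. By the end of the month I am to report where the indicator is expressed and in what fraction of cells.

My first thought was to score only the ganglion, but hSyn does not guarantee neuronal expression. In neonatally injected gerbils, this capsid and promoter can label most inner hair cells too. Those cells sit right against the terminals we want to image. I don't know whether rats behave alike, so I have to look.

Thin mid-modiolar cryosections would cross the hair cell row and give me only a few cells per turn. Instead I'll decalcify and cut roughly 220 µm vibratome sections perpendicular to the modiolus, keeping one per turn that holds the row together with its neurons.

I'll stain for GFP, parvalbumin for neurons and calretinin for inner hair cells, checking that the markers work in rat. After clearing, I'll take confocal stacks and call a hair cell positive when its GFP exceeds the non-neural background mean plus two standard deviations.

For both cell types I'll report positive and total densities beside the littermate values, since cell loss could flatter the percentages.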